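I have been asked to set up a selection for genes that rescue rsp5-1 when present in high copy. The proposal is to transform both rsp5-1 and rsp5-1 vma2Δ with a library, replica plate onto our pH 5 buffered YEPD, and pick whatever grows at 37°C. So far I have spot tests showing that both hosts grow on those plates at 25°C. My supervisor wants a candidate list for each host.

A selection needs a host that fails without help, and I doubt that the single mutant will. Our pH 5 medium suppresses rsp5-1, as it does glc7-12. If I trust the temperature-sensitive label, nearly every transformant could grow at 37°C, and I would be sequencing random inserts.

The double mutant should grow very poorly on those same plates at 37°C, so that half of the proposal looks workable. Its hits could relieve either mutation, though, and VMA2 itself may turn up.

The evidence for suppression is only qualitative, so I will check our strains before using any library DNA. I will spot wild type and both hosts, all carrying empty vector, on buffered and unbuffered YEPD at 25°C and 37°C, with vma2Δ alongside. If rsp5-1 grows warm only with buffer, I will move its selection to unbuffered plates. If it grows warm on both, I will check the stock and incubator.

I must also tell my supervisor that lists selected on different media will not be directly comparable.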